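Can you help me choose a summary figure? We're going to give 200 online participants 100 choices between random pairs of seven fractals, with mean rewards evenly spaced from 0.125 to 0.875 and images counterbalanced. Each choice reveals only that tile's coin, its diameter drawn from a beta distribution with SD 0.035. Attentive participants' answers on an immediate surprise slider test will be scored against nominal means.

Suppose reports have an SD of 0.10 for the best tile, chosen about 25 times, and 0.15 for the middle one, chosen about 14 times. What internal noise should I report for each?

Each coin is a noisy sample of its tile's mean, so a participant with perfect memory would report the average of the coins they saw, which differs slightly from the nominal value. When you score against nominal means, the variance of the reports therefore contains that sampling variance as well as the variance contributed by the participant. Independent variances add, so you can check whether the sampling part is large enough to need removing.

The standard deviation of the experienced average is 0.035 divided by the square root of the number of coins seen. For the best tile, with about 25 coins, that is 0.007. For the middle tile, with about 14, it is roughly 0.009. Subtracting these in quadrature takes 0.10 to 0.0998 and 0.15 to 0.1497. In both cases, reward sampling accounts for only about half a percent of the variance or less, and the correction vanishes on rounding.

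People may weight recent coins more heavily, but that changes little. Even if everyone relied solely on the last coin, removing the full 0.035 would leave about 0.094 and 0.146, with the gap between tiles intact. For comparison, the standard error of an SD estimated from 200 people is roughly 5% of its value, or 0.005 and 0.008 here, which is far larger than the correction for averaging. Scoring against nominal means is fine.

Report internal noise of about 0.10 for the best tile and 0.15 for the middle tile, in reward units, defined as the SD of slider reports across participants. For the summary figure, plot that SD against nominal tile value, with confidence intervals bootstrapped over participants. The middle tile's reports are about one and a half times as variable as the best tile's.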